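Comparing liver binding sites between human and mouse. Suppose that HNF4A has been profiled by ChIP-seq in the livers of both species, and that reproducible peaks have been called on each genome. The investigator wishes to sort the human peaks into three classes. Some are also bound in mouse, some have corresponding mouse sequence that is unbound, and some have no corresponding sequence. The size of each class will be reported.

The third class should be defined with two alignment sources. Every pipeline anchors and filters matches in its own way, so two can place the same percentage of peaks yet miss different ones. Using liftOver alone therefore inflates this class, and relaxing its threshold cannot restore regions absent from its chains.

Begin with pairwise chains and an independently built multispecies alignment, such as Ensembl EPO, converting coordinates so that assemblies match. Run liftOver with minMatch set to 0.1. Then look up all peaks in the multispecies alignment, accepting those with at least one base aligned to a mouse base. Only peaks that fail both searches are non-alignable. The others are conserved if their mapped region overlaps a mouse peak, and alignable but unbound otherwise.

The second source may recover around half of liftOver's failures, although the evidence is too narrow for this to serve as a correction factor. Tabulate the peaks placed by both sources, each alone, and neither. Because a union also collects false alignments, confirm that shared placements agree and examine gene order around some rescued peaks.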